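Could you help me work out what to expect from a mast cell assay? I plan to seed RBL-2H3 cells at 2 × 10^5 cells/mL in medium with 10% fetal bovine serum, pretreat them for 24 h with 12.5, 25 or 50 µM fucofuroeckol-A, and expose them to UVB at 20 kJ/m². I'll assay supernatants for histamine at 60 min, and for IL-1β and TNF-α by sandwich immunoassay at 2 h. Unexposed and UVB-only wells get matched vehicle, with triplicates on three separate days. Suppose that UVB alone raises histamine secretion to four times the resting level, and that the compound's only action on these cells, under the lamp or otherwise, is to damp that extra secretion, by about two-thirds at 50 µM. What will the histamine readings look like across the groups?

The expected pattern follows from separating resting secretion from the UVB-induced increment. If resting secretion is 1, UVB adds 3 to give 4. Removing two-thirds of that increment leaves a total of 2.

A UVB dose of 20 kJ/m² is substantial, and a compound that increased cell death could lower secretion by leaving fewer working cells. However, explaining this reduction would require losing about half the secreting population, and the stated assumption excludes any such toxicity, including under the lamp. Rapid membrane damage would also tend to spill stored histamine and raise the 60-minute reading.

Background histamine, from serum or accumulated during pretreatment, could add to every reading. A background equal to resting secretion would turn 1, 4 and 2 into 2, 5 and 3. This compresses the fold changes but preserves both the ranking and the percentage inhibition of the increment. Fresh medium before exposure and a cell-free blank deal with it.

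Background-corrected readings should therefore be about 1 for unexposed cells, 4 for UVB alone and 2 with 50 µM compound, which is half the UVB-only value. With an ordinary dose response, 12.5 and 25 µM should fall in descending order between 4 and 2, although their exact values cannot be predicted.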